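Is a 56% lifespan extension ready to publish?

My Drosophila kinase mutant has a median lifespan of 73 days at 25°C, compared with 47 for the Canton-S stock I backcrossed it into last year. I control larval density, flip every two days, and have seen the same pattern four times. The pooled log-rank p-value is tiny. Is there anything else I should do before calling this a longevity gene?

Test both stocks for Nora virus, clean them, and repeat the comparison before making that claim. This infection is common, spreads in feces and often shows no symptoms. It can persist in just one stock, so backcrossing and four repeats do not exclude it.

Healthy wild types can reach medians around 70–90 days, depending on food, sex and background. Your mutant looks ordinary, and your control looks short-lived. A control deprived of a fraction f of its lifespan gives an unaffected mutant an apparent advantage of f/(1−f). A loss of just over a third would explain your figure.

Budget at least two generations for preparation.

1. **Screen every stock.** Run RT-qPCR for Nora and preferably Drosophila A, C and sigma viruses, with a positive control and a host reference gene. Age the flies three weeks or more, because titres in routine cultures can be low. Two positive stocks do not necessarily cancel out, as genotypes may suffer differently.
2. **Bleach the embryos.** Use 3% bleach for three minutes, followed by two distilled water rinses of one minute each. Treat all lines if any is positive. Agents within the egg, such as sigma, will remain.
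3. **Restore bacteria safely.** Use fresh food or cultured commensals. Feces or spent food from untested flies, including your Canton-S, can infect every line again.
4. **Keep retesting.** Check descendants before collection and old flies from every cohort. Handle clean stocks separately, since ordinary flipping appears to spread the virus.

Then run at least three independent cohorts with a second wild-type strain. Watch for swollen abdomens before death, a nonspecific warning. Analyze cohort medians by ANOVA with multiple-comparison correction, because your pooled test can confuse vial effects with genotype effects.

If the difference remains, try rescue or an independent allele. If Canton-S catches up, the original result does not establish a longevity gene. Nor would that prove Nora responsible, since bleach removes other microbes too, and estimates of Nora's cost are correlational and vary.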